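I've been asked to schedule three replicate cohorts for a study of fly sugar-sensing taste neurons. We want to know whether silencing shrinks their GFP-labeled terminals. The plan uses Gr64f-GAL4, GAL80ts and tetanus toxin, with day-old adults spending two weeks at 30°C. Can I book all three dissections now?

Those dates assume that cells tolerate a long spell at maximum dose. Overdriven tools can injure tissue, and the injury gets interpreted as function. Excessive light-driven silencing of inhibitory neurons, for instance, can leave mouse cortex lastingly abnormal. In my case, degenerating terminals could mimic shrinkage from silence in all three cohorts.

Tetanus toxin can damage fly olfactory axons, especially with young adults and warm induction. For taste neurons that is only a suspicion, so I'll book a pilot first. It will compare the proposed schedule with the olfactory starting point: eight adult days at 17°C, then four at 27.5°C. I'll score beading and axon loss blind, test the block by proboscis extension to sugar, and schedule the cohorts around the mildest treatment that silences.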